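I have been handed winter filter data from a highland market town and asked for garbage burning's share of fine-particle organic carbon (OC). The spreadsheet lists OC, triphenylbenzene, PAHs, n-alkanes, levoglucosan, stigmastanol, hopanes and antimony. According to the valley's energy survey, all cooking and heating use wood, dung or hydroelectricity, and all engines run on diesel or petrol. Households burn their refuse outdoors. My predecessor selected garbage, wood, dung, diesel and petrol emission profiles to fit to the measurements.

My first job is to match the source list to the fuels actually burned, and these five profiles cover them.

I would add natural gas or LPG if either were used here. Their emissions can be so rich in PAHs that omitting them pushes substantial extra OC into garbage, despite triphenylbenzene being fitted and the diagnostics looking fine. But that requires gas-derived PAHs on the filters. The survey shows that this valley burns no gas, so there are none to reassign. I will use the list as it stands.

I will run the ordinary uncertainty-weighted mass balance, expressing each marker as the sum of source OC times that source's marker-to-OC ratio. Triphenylbenzene goes in with the PAHs, odd and even alkanes, and other organic markers. Then I will inspect residuals and collinearity, particularly between wood and dung, with stigmastanol as evidence for dung.

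After trying alternative garbage and biomass profiles singly, and comparing triphenylbenzene qualitatively with antimony, I will report garbage OC divided by measured OC, with its range.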